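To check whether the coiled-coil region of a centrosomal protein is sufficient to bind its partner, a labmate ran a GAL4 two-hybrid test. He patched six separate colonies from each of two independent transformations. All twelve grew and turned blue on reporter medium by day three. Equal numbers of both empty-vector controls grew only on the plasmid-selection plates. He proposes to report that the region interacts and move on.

His reading is sound. Scoring 50–100 colonies becomes necessary when a small sample gives few or no responders, because some real interactions activate reporters in only a small minority of co-transformants. Here every colony responded, the result recurred in a separate transformation, and neither control activated the reporters. His claim also depends on no negative fragment, so more patches would not change the call. He should report the counts with their controls, state that the coiled-coil region is sufficient for interaction in this assay, and proceed as planned.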